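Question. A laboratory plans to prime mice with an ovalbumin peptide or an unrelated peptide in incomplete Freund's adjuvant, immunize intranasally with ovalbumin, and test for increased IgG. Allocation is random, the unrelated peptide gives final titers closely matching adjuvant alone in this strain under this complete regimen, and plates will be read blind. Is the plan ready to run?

Model answer. The baseline here comes from animals given a treatment of their own. If such a treatment lowers the outcome, a useless intervention looks beneficial beside it. An unrelated priming peptide can do this, cutting later IgG about threefold, which is why an adjuvant-only group is normally needed.

That error, however, requires the control to finish below adjuvant alone. This one matches it, with the same strain, antigen and schedule. Crucially, the match concerns final titers, after protein immunization, when any suppression would have appeared.

The plan can therefore run as written. Give both groups identical protein immunizations, compare their log10 titers, and report the fold change with its confidence interval.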